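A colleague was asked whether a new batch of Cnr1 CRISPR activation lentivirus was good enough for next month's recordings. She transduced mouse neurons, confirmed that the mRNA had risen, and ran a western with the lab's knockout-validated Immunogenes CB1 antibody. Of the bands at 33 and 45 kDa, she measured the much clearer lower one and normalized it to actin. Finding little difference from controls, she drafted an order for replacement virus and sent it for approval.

**Review:** Hold the order, because a working batch could give exactly this result. The clear ~33 kDa band generally stays flat after activation, whereas the faint ~45 kDa band climbs roughly two- to fivefold. A knockout control cannot reveal which band reports upregulation, and summing them dilutes the increase.

She should remeasure ~45 kDa within its linear range, divide its actin ratio by the corresponding control average, and record both bands separately. This behavior isn't consistent across labs, so she should also test a CB1 agonist response before judging the batch.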